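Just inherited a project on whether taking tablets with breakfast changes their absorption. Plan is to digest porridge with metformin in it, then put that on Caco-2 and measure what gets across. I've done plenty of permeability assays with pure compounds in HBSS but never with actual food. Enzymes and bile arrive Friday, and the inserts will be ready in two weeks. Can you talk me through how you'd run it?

Start by finding a digest dilution your cells tolerate, because metformin crosses largely between cells and bile damage inflates its transport.

1. Practise INFOGEST static digestion at 37 °C: two minutes oral, two hours gastric (pH 3) and two hours intestinal (pH 7). Assay enzyme activities first.

2. Digest metformin with porridge, metformin alone, porridge alone and a blank.

3. Chill, centrifuge and filter through prerinsed 3 kDa units, since 10 kDa filtrate can open junctions at 1:10 despite normal viability. This varies between labs, so check your own filtrates. Measure metformin recovery, since binding matters too.

4. Test 1:10, 1:20 and 1:40 in HBSS with calcium on spare inserts for the full two hours, checking TEER and Lucifer yellow against HBSS alone.

5. Run triplicates for two hours, including metformin in HBSS. Calculate permeability from measured donor concentrations, using LC-MS with matrix-matched standards.

Spiking digested porridge afterwards separates permeability effects from release. This model won't capture breakfast delaying gastric emptying.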